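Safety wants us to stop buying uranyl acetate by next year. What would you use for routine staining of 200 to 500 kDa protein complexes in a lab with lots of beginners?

I'd use 2% methylamine tungstate, sold ready-made as Nano-W. It's non-radioactive, near neutral and spreads well, with no preparation for beginners to get wrong. Contrast is softer than with uranyl acetate, but adequate for checking 200 to 500 kDa complexes.

Apply 3 µL of protein at 0.02 to 0.05 mg/mL to freshly glow-discharged continuous carbon for a minute. Blot, wash briefly on two drops of water, touch to one drop of stain, then hold on a second for 30 seconds before blotting and drying.

Tungstate doesn't fix proteins as uranyl does, so fragile complexes may fall apart. For those, try 0.05% glutaraldehyde for five to ten minutes in an amine-free buffer, then quench with Tris.

Keep 2% sodium silicotungstate at pH 7 as a cheap, fine-grained second choice. Ammonium molybdate is gentle and useful for membrane samples, but fainter. Lanthanide replacements such as UranyLess can work, although results vary and they precipitate with phosphate. Uranyl formate has the same safety problem as acetate.

While you still have uranyl acetate, compare stains on two or three familiar samples and keep the images for training. Have beginners start on apoferritin so they learn to tell a bad grid from a bad prep.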